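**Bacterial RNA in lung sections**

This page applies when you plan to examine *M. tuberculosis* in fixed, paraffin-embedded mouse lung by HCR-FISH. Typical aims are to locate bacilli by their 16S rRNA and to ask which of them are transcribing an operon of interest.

1. Try your standard enzymes on a known-expressed mRNA, because labs' experiences differ. Continue if mainly rRNA appears.
2. Include RNase inhibitor throughout to protect transcripts.
3. Apply amylase/pullulanase to target the capsule.
4. Use SDS, proteinase K, achromopeptidase and HCl successively to attack lipids, proteins and wall.
5. Add trehalose dimycolate hydrolase/lysin B for mycolates, then lysozyme for peptidoglycan.
6. Heat-retrieve last. Heating alone misses bacilli, whereas pretreatment reveals more and enables operon mRNA detection.
7. Verify the improvement on an adjacent section, then process the batch.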